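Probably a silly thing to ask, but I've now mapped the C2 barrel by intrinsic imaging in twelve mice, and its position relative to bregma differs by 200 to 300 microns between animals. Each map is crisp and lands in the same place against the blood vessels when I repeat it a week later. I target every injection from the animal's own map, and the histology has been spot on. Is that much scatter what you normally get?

Yes, 200 to 300 microns between mice is normal. Bregma is a skull landmark that only roughly predicts the cortex beneath it, and judging where the sutures meet and levelling the head each add some error. Crisp maps that repeat against the vessels and agree with histology show that your method is working.

That scatter is about the width of a barrel, so fixed coordinates could easily put you in a neighbour of C2. Keep targeting from each animal's own map, and use bregma just to centre the window or thinned area. When you write it up, the mean and standard deviation of your twelve positions make a handy justification for mapping every mouse.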